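In de novo transcriptome assembly with SOAPdenovo-Trans at k = 25, light read trimming with Skewer roughly halves the recovery of conserved BUSCO genes compared with strict trimming with Trimmomatic. The usual advice to trim gently and preserve coverage misleads here, because more reads survive yet fewer genes are assembled.

A possible cause is that leftover low-quality bases disrupt this assembler's graph. The difference could instead come from how the two programs remove adapters. The recipe below works either way.

For SOAPdenovo-Trans, do the following.

1. Correct the raw reads with Rcorrector at default settings. This generally improves completeness but does not replace trimming. Correction may mask real variants, so keep the original reads for variant analysis.

2. Run Trimmomatic with adapter clipping, followed by SLIDINGWINDOW:4:15 and MINLEN:30. This Q15 quality window works as part of the recipe, although it is not a proven optimum.

3. Assemble the surviving reads. Do not loosen the settings merely because nearly a quarter of the reads are discarded.

The trimming effect is established for diploid and tetraploid blueberry, with 101-base paired Illumina reads and SOAPdenovo-Trans 1.03 at k = 25. Do not assume that light trimming is safe with other organisms, versions or k-mer sizes.

Before trimming lightly for SOAPdenovo-Trans outside those conditions, assemble your corrected libraries twice, once with the recipe and once with your light trimming, keeping assembly settings fixed. If strict trimming recovers clearly more BUSCO genes, use it, although this does not identify the cause. If light trimming does at least as well and recovery is good for your tissue, keep it. If both recover few genes, neither is cleared, so try another k-mer size or assembler.

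Adding libraries also recovers more genes. Pooling their reads can lose some genes, while merging separate assemblies can leave more redundancy, so compare both routes on the same libraries with BUSCO.

Light trimming usually makes Trinity and Trans-ABySS assemblies slightly more complete, while strict trimming improves most other quality measures. Light trimming is also a sound default for expression counting, because more reads map in total.

Trinity and Trans-ABySS are good default assemblers, but their large lead at k = 25 is not universal. On strictly filtered reads, SOAPdenovo-Trans can match or exceed Trinity's completeness at k = 21 or with multiple k-mers, the latter sometimes with lower contiguity and accuracy. When choosing an assembler, compare those settings with Trinity on your own data. Then trim lightly for completeness with Trinity or Trans-ABySS, and give SOAPdenovo-Trans corrected, strictly trimmed reads.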